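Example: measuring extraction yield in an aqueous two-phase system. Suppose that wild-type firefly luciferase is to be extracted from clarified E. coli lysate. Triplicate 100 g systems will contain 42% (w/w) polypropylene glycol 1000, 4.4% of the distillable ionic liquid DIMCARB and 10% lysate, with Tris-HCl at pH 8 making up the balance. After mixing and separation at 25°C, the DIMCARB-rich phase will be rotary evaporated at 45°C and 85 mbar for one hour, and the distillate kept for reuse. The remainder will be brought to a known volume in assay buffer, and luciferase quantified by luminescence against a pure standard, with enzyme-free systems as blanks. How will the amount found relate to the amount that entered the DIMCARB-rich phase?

Luminescence measures only luciferase that is still folded and catalytically active. DIMCARB is distillable because it dissociates into dimethylamine and carbon dioxide on warming, so the protein stays behind in a warm, shrinking, amine-rich liquid.

Could the enzyme survive that for an hour? A robust protein such as GFP might, but wild-type firefly luciferase loses activity within minutes at temperatures in the low forties. Evaporative cooling offers little protection, since water boils at about 43°C at 85 mbar and the residue approaches bath temperature as it dries. The alkaline amine adds further stress, and dilution into assay buffer will not restore aggregated enzyme. Neither the untreated standard nor the enzyme-free blanks correct for this loss.

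The amount found will therefore be far below the amount that entered the phase, possibly near background, even if partitioning was excellent. To measure extraction yield, assay a diluted sample before evaporation against standards in the same matrix, or quantify luciferase by immunoblot. To recover active enzyme, remove DIMCARB by cold dialysis or ultrafiltration.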